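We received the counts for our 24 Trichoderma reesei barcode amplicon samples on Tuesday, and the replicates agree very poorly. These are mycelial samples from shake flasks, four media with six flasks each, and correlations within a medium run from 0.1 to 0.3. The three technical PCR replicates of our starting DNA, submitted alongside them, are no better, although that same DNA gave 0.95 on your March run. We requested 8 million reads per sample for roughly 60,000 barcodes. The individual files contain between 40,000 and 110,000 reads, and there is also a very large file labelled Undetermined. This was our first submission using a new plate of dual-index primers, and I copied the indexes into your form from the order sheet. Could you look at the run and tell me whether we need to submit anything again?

You probably won't need to resubmit. This looks like a mismatch between the indexes on the form and those the instrument read, which would leave most of your data intact in the Undetermined file. That still needs confirming against the run's demultiplexing report. Your current files hold only about one or two reads per barcode, so sampling noise is enough to explain the poor correlations, including those of the starting DNA.

The likeliest error is index orientation. Order sheets give the primer as synthesised, so the i7 within it usually needs reverse complementing, while the correct i5 orientation depends on the instrument and software. The other possibilities are exchanged i7 and i5 columns or a mismatch in well positions, such as reading the plate by rows instead of columns.

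The quickest check is to compare the most frequent Undetermined index pairs with your form. They appear in the report and usually in the read headers too. We should find 27 abundant pairs, counting your three starting DNA replicates, at roughly 8 million reads each. Reverse complements or exchanged columns will be obvious, while indexes from other wells would point to the plate layout.

Please send the order sheet with the full primer sequences and a map of which well went with each sample. We can then correct the sample sheet and demultiplex again without further sequencing. Set Tuesday's counts aside and don't merge them with the new ones, as those reads may be misassigned. The starting DNA replicates should return to about 0.95. If they do and the flasks still disagree, look next at the cultures, particularly uneven growth in pellets.

If Undetermined instead contains mostly PhiX or unreadable indexes, the existing libraries would need requantifying and rerunning. You would only need fresh PCRs if the libraries proved to be mostly primer dimer or samples shared an index pair, so keep your DNA and libraries frozen until this is settled.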